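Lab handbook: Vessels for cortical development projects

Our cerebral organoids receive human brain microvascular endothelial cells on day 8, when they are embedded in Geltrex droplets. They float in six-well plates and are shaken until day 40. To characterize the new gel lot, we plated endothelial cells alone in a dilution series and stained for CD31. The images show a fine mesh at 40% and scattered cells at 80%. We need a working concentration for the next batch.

Such images come from cells sitting in stationary gel with no tissue to reach. Around an organoid, the droplet is a temporary carrier. As it degrades and the organoid expands, cells reach the surface, connect and grow inward.

1. Start at 80% Geltrex, because it supports networks on organoids despite its poor plate appearance. Even 60% droplets break easily during collection and shaking.
2. Mix 20 µL of gel on ice with 5 µL of cells at 10 million per mL. Cells added after gelling form less stable networks.
3. Embed on dimpled Parafilm, set for 30 minutes at 37°C, and rinse gently into anti-adherence-treated plates to limit damage and sticking.
4. Feed 1:7 endothelial to organoid medium with 50 ng/mL VEGF to support both populations. After three static days in expansion medium, shake at about 85 rpm in maturation medium, feeding every three to four days.
5. Check neighboring concentrations on shaken organoids, since the evidence is limited and lots vary. Dilute only if CD31 networks are inadequate and softer droplets survive.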